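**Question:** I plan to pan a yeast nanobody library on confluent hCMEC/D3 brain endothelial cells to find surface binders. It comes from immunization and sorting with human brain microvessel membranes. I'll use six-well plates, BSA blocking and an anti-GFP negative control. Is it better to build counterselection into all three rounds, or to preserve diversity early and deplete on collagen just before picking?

**Best answer:** Your readout is whatever stays in the well, which holds more than cell surfaces. When a method can't tell adjoining structures apart, the one you care about gets credit for both. In microscopy, proteins at the edge of clathrin pits get assigned to nearby pits called caveolae for this reason.

Your adjoining structure is extracellular matrix. Monolayers secrete it and microvessel preparations can carry it, so you could have more clones against matrix than against cells. They would all look like hits next to anti-GFP, and most would probably ignore plain collagen.

Counterselect from the first round onward, using matrix made by hCMEC/D3 itself. Start plates a week ahead, decellularize briefly with 0.5% Triton X-100 plus 20 mM ammonium hydroxide, rinse thoroughly, and check that matrix survives. Give the yeast two hours there at 4°C before moving the nonbinders onto cells. Measure percentage recovery from both plates each time, and keep going until cells clearly beat matrix and your pool clearly beats anti-GFP.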